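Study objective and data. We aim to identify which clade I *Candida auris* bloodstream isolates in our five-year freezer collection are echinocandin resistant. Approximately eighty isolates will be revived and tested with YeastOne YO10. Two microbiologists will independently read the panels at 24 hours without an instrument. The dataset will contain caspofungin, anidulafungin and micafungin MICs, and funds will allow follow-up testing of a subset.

The caspofungin endpoint will depend on the row's appearance. Where color changes, we will use the first purple or blue well. Where all wells are pink, we will use the lowest concentration producing roughly 50% growth reduction versus the drug-free well, recorded as an off-label reading. Color alone would misclassify about one third of wild-type *FKS1* isolates, potentially more if certain clones dominate.

Mutants can also leave every well pink, so anidulafungin and micafungin will be read by color throughout. Either MIC above 0.25 mg/L will identify a possible mutant. An unflagged isolate with a growth MIC no higher than 0.5 mg/L will be assigned that MIC. Undiminished growth with high companion MICs will remain resistant. Discordant cases and companion MICs of 0.5 mg/L will be sequenced.

The approach has not been established across laboratories. Both microbiologists will therefore first read blinded, sequenced wild types and mutants, including all-pink examples of each. We will proceed if both clear most all-pink wild types and flag every mutant. Otherwise, all-pink isolates will receive confirmatory testing.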